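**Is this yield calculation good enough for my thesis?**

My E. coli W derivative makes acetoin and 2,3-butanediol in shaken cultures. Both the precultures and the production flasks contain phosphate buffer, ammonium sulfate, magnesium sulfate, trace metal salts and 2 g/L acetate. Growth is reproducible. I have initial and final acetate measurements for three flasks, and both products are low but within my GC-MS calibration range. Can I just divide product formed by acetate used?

**Best answer**

Yes, that calculation suits your experiment.

It becomes misleading when the medium offers another substantial source of carbon. People often add several grams per liter of yeast extract to get cells growing on acetate, and the extract can then account for nearly all the product. They need an acetate-free control to see it and a new medium to remedy it, usually a defined one with vitamins and about 0.9 g/L aspartate.

In your recipe, acetate is the only organic substrate. Your precultures use the same medium, so no rich broth comes over with the inoculum. Since the cells grow and you can quantify the products, you have no reason to add supplements or correct for them.

For each flask, add the acetoin and butanediol concentrations in g/L and subtract their starting total. Divide by initial minus final acetate, expressed as acetate rather than its sodium salt. Report the mean and standard deviation, together with your quantification limits. As an arithmetic check, the answer should fall below the theoretical limit of about 0.37 g/g.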